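Seeing a faint band, you might decide that a gene-regulating protein is poor at recruiting partners. But when such proteins are anchored on DNA to fish in nuclear extract, overloading can shrink the catch, possibly through crowding or escaped protein. Variants peak at different loads, so identical loading can misrank them. Equal treatment is an unreliable test whenever the candidates can have too much of it.

Let's take that thought to the anaerobic chamber.

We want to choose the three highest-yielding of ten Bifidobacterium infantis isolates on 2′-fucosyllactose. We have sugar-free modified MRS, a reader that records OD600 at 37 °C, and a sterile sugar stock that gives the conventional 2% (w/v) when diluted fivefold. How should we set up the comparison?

The easy design gives every candidate the same large helping. If the response rises and then sinks, however, that measures some candidates well past their best. Our isolates are the variants, sugar is the load, and final density is the catch. We could discard the very isolate we wanted.

Growth on this sugar can behave that way, with 2% giving only a little over half the peak biomass. We know this for one strain, and we don't know why, so each isolate needs its own curve. Set up 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2%, with matched inocula and with no-sugar and lactose controls. Run biological triplicates for about 72 hours, because the first plateau may be only a pause. Verify the peaks independently, and then choose your three, quoting each yield with its concentration.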